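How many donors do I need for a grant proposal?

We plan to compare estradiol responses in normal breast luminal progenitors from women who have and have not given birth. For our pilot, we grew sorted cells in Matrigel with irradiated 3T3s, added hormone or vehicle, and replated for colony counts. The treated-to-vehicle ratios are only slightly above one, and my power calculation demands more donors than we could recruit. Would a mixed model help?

The 3T3s in your Matrigel are what catch my eye. They increase progenitor frequency in the vehicle arm, which can squeeze an approximately twofold estradiol response down to almost nothing. You may be powering the project on a masked effect, and changing the model won't recover it.

Redo the pilot with progenitors only, at 50,000 per 50 µL gel, where they normally hold their frequency for a fortnight. In phenol red-free conditions, establish for seven days with pituitary extract, then treat for seven without it, using vehicle or 10 nM estradiol, each with or without 500 nM fulvestrant. Keep feeders for the colony plates.

For each donor, calculate log(estradiol frequency / vehicle frequency). Base your sample size on the spread of those values and the smallest group difference that matters.

Assess responsiveness from PGR, GREB1, H19 and ESR1 jointly at 24 hours, and perhaps after a week. PGR commonly increases, but don't exclude donors solely for static PGR and TFF1.

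The evidence here is sparse and inconsistent between labs, so include feeder wells with matched progenitor numbers in the new pilot.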